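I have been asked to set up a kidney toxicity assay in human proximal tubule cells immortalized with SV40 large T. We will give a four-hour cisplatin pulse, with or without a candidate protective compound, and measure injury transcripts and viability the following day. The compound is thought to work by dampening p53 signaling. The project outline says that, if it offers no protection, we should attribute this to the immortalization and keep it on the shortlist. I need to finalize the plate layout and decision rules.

The rule for a negative result needs evidence behind it. It assumes that large T leaves no response for the compound to dampen. But mouse fibroblasts with large T turn on Cdkn1a and the p53 target set when they lose TRF2, and they stop dividing. Knowing that my cells contain large T is therefore not enough to excuse a failure.

I cannot simply borrow the mouse result, either. These are human epithelial cells given a short drug exposure, and I have no good grounds for predicting the outcome. I need wells that answer the question directly.

First, I will add matched vehicle and cisplatin-only wells for RNA, in triplicate. The protective compound stays out of this comparison, since it might suppress the very response I am looking for. There is no Cre in this system, so I need no control for it.

Next, I will confirm with gamma-H2AX staining in parallel wells that damage is present at harvest. Flat transcripts would tell me little if the treatment had failed or I had sampled at the wrong time.

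Then I will measure CDKN1A, MDM2 and GDF15 by quantitative PCR, normalize to stable reference genes, and express each relative to vehicle. If we end up sequencing, I can examine the same genes alongside enrichment of the Hallmark p53 set.

If all three go up, I cannot write off a lack of protection by saying that large T silenced the pathway. I still would not know whether p53 was at full strength, so before we abandoned a valuable compound I would try to confirm the negative in nonimmortalized tubule cells. If they do not go up despite clear damage, I will move the test of this compound to primary cells.

I am deleting the automatic exemption from the outline and running the vehicle and cisplatin plate first.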